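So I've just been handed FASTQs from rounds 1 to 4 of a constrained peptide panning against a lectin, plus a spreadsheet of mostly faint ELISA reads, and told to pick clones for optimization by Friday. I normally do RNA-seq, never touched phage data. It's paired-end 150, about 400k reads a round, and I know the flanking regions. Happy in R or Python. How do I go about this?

Treat it as a count matrix of peptides by round, and pick enriched sequence families. Faint ELISAs are common for lectin-binding peptides, so use them only as supporting evidence. Ask today for the library design and display format, any beads-only or unselected library reads, and sequences for the ELISA wells.

Merge pairs with fastp, extract inserts with cutadapt using your flanks as linked adapters (allowing both orientations), and translate with Biostrings or Biopython. Don't deduplicate. Keep inserts with the designed length and cysteines, and translate TAG as glutamine if the host was an amber suppressor such as TG1 or XL1-Blue.

Convert to counts per million and calculate log enrichment from round 2 to rounds 3 and 4 with a pseudocount, since round 1 will be sparse. Skip DESeq2, as you have no replicates. Keep peptides with at least 20 or so late-round reads, fold rare single-base variants into their abundant parents, and cluster the top few hundred by Hamming distance or with GibbsCluster.

For Friday, pick 10 to 20 clones across the best four to six families, favoring steady enrichment and motifs shared by independent sequences. With p8 display (many peptides per phage), also include any clone that rose early and became dominant, even with a blank ELISA, marked "binding unconfirmed". Panning can enrich binders too weak for ELISA that may still optimize well. Abundance alone can reflect fast growth, so drop anything prominent in controls or unrelated pannings. If no families emerge, take the most consistent climbers.

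Before optimization, recommend a repeat ELISA at several phage concentrations, with and without the lectin's sugar, since competition points to binding at the carbohydrate site.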